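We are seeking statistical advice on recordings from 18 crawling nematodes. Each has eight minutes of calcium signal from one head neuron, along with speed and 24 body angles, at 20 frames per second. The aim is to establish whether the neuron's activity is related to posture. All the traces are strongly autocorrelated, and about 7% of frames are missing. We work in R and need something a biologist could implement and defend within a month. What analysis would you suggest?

I would fit one regression per worm, predicting calcium from posture, and test it against time-shifted copies of the same data. Shifting preserves the autocorrelation, and the 18 animals serve as your replicates.

First, correct for bleaching and, if you have a reference channel, for motion. Interpolate gaps up to about half a second, leave longer ones as NA, and average down to 5 Hz. Check whether gaps cluster in coils, since your conclusions would then exclude those postures. Reduce the pooled angles to four or five components with prcomp, and add bend amplitude, because a slow indicator may follow bending depth without resolving individual bends. Use separate amplitudes for undulation and turning, which tend to move oppositely and can cancel in a total. Undulation is the posture rebuilt from the first two components (check that it shows a travelling wave), and turning is the remainder. Sum the absolute angles of each.

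Using lm, compare a model containing signed velocity and absolute speed with one that adds posture. Give all predictors the same few lags, chosen beforehand, such as 0, 0.4, 1 and 2 seconds. Your effect size is the gain in held-out R squared across five contiguous blocks, with a buffer between training and test data at least as long as the autocorrelation time. Ignore the p-values from lm.

For the test, circularly shift each worm's calcium by a random offset of at least 30 seconds either way, or more if acf shows slower decay. Shift before dropping missing rows, refit, and average the gain across worms. Repeat this 1,000 times and compare the observed mean with that distribution. Plot all 18 gains, with a confidence interval from bootstrapping worms. Whole-recording fits can miss brief effects, so also plan to average both amplitudes around calcium peaks during forward movement, testing against the same shifts.

If the relationship looks curved, substitute mgcv::gam within the same scheme. The likeliest objection from reviewers is that head bending creates fluorescence artefacts, so run the identical analysis on the reference channel or on GFP-only animals.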